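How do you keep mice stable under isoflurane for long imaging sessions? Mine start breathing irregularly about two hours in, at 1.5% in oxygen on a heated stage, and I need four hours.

Most likely they are getting too deep, because the isoflurane requirement falls over a long session. Use 1.5 to 2% for surgery, then step down to about 1 to 1.2% for imaging, sometimes 0.8 to 1% in the later hours. Check every 15 minutes, aiming for regular breathing at roughly 60 to 100 breaths per minute with no toe pinch response. Slow, jerky breaths that improve within five to ten minutes of turning down by 0.2 to 0.3 percentage points confirm the cause.

Next, check core temperature, since a heated stage can leave a mouse either cold or overheated. Hold it at 36.5 to 37.5°C with a rectal probe, ideally with feedback control. Cold deepens anesthesia, while overheating causes fast, shallow breathing. An immersion objective draws away heat, so warm that too.

Dehydration also matters by two hours, especially after surgery. Give 0.2 to 0.3 ml of warm saline subcutaneously at the start, then 0.1 to 0.2 ml hourly. A subcutaneous line placed beforehand lets you do this without losing your field. Remember eye ointment as well.

If breathing is labored or clicking despite correct depth and temperature, straighten the neck, draw the tongue gently forward, and check that no tape or holder presses on the chest. Keep nose cone flow around 0.5 to 1 L/min to prevent rebreathing. If you can blend in air, use 30 to 50% oxygen, because hours of pure oxygen encourage alveolar collapse. A pulse oximeter should read above 95%.

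Should they still deteriorate, intubate and ventilate at about 120 to 140 breaths per minute and 8 ml/kg, once your vet has agreed and your protocol covers it. End any session in which gasping or blue extremities don't promptly resolve. With lower isoflurane, steady temperature and fluids, though, four hours is usually achievable without a ventilator.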